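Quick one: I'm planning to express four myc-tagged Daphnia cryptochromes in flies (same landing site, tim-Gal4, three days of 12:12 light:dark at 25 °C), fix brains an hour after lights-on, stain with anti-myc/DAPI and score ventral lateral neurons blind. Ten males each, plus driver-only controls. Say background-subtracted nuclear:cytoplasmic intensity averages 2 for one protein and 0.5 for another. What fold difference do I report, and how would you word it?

Anti-myc staining reports where the tagged protein was at the moment of fixation, and DAPI tells you where to draw the nuclear boundary. Dividing background-subtracted nuclear intensity by cytoplasmic intensity in the same cell largely cancels differences in overall expression and staining. A ratio of 2 therefore means the signal is twice as concentrated in the nucleus, and 0.5 means it is twice as concentrated in the cytoplasm. With the same tag, landing site and driver, those ratios are directly comparable.

Since these are clock proteins, I did wonder about using a single time point, as their distribution could shift over the day. That would matter if you claimed that one protein is always nuclear or that the other never is. But all your flies share the same entrainment and are fixed at the same hour, so timing can't create a spurious difference between lines. Whatever happens later in the day, the comparison holds at that hour, and you just need to name it.

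So report a fourfold difference, from 2 divided by 0.5. I'd write: "In ventral lateral neurons one hour after lights-on (ZT1), the mean nuclear:cytoplasmic anti-myc intensity ratio was fourfold higher for protein A than for protein B (2.0 versus 0.5; n = 10 males per genotype), indicating nuclear enrichment of A and cytoplasmic enrichment of B."

Keep the word "ratio" in there, because "four times more nuclear protein" would describe an absolute amount. Average the cells within each brain first so that the fly is your unit of replication, and calculate a confidence interval for the fold difference on the log scale. The blind scoring and driver-only controls can go in the methods.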